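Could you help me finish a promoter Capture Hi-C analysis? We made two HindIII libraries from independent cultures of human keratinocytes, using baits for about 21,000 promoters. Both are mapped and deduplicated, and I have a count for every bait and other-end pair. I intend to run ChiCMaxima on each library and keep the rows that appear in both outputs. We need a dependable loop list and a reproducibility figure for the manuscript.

Keeping only identical rows would discard many reproducible loops. Ligation products are sampled so sparsely that good replicates often place one peak several fragments apart. Expect exact agreement below 10% with ChiCMaxima. GOTHiC reaches about 50%, but its calls can overlap active chromatin less often, so agreement alone should not decide your caller.

1. Remove trans and bait-to-bait contacts, then call each library separately.
2. For every call, measure the distance to the nearest call for the same bait in the other library.
3. Choose a matching tolerance from that distribution, starting at 20 kb, or roughly five HindIII fragments. This is the key change to your plan.
4. Keep calls supported in both cultures within that distance. Report exact and tolerant agreement with their denominators.

Agreement may rise to a third or more, although that guide comes from one lab and experience elsewhere is mixed. Check your own data by overlaying quantile-normalized, smoothed bait profiles to see whether offset calls share a peak. Describe the results as contacted regions, because 20 kb cannot pinpoint individual enhancers.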